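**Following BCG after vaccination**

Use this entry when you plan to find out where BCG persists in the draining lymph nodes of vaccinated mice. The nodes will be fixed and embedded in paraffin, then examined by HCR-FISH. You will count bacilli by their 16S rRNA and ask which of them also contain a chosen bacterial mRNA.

A few bright rods do not show that labeling is complete. With *M. tuberculosis* in paraffin-embedded mouse lung, treating the envelope in stages exposes bacilli that heat retrieval misses and lets single operons be detected. Better probe entry is one possible reason. Performance with BCG in lymph nodes is unsettled, and experience differs from lab to lab, so treat this recipe as a starting point.

Before making the esterases, run your usual enzymes with probes for 16S, an mRNA known to be expressed by your BCG and a negative control. Keep that treatment if the mRNA is clear and specific. If you see mostly rRNA, proceed below.

Use rehydrated 5 µm sections and 100 µL per treatment, including 200 U SUPERase·In to protect RNA. Work at 37°C unless told otherwise.

1. To attack capsular glucan, incubate for 1 hour with 1 µg/mL amylase and 1:1000 pullulanase in 20 mM sodium acetate, pH 5.
2. To solubilize lipids, give 15 minutes in 1% SDS in PBS at room temperature.
3. To digest protein, give 10 minutes in 10 µg/mL proteinase K in 10 mM Tris, pH 7.
4. To cut wall peptides, give 40 minutes with 30 U achromopeptidase in 10 mM Tris, pH 8.5.
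5. To aid permeabilization, give 2.5 minutes in 0.2 M HCl.
6. To cleave mycolate esters, give 2 hours with 1 mg/mL *M. smegmatis* trehalose dimycolate hydrolase and 1.5 mg/mL mycobacteriophage lysin B in 50 mM Tris, pH 8, 100 mM NaCl and 25 mM MgCl₂.
7. To digest peptidoglycan, give 1 hour in 10 mg/mL lysozyme in Tris-EDTA, pH 7.
8. To retrieve targets, heat in Tris-EDTA at 95°C for 15 minutes. Cool gradually, wash and prehybridize.

Compare with a neighboring, routinely treated section, using identical mountant and microscope settings. If specific signal improves, prepare all the nodes this way.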